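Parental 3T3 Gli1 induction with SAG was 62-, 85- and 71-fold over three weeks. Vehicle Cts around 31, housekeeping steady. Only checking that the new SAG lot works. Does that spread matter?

No, that spread is fine. Induction of 62- to 85-fold is a strong, reproducible response, so the SAG lot works. Your highest and lowest results differ by less than half a cycle, which is ordinary variation between weeks, especially with vehicle Cts around 31, where small shifts in the baseline move the fold change.

Record the lot number and these values as your reference, keep single-use DMSO aliquots at -20 °C, and carry on at your usual concentration.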